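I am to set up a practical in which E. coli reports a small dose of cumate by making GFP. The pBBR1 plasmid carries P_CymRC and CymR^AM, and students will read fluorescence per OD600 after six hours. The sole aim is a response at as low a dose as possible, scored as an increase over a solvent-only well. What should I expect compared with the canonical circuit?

This uses an evolved regulator, and increased sensitivity can go together with a poorer off state. On pBBR1, S110G and A171V give CymR^AM more basal expression and a narrower graded range. If I needed near silence or many intermediate levels, I would restore Ser110 and Ala171 within the engineered cassette.

But that cost only bites when the baseline or the breadth of the range is important. Here each reading is scored against its own baseline, and low-dose response is the whole purpose, which is the case that suits the evolved protein. I expect a brighter solvent-only well and a rise that begins at lower cumate concentrations than with the canonical circuit. I'll keep CymR^AM and run the practical as written.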